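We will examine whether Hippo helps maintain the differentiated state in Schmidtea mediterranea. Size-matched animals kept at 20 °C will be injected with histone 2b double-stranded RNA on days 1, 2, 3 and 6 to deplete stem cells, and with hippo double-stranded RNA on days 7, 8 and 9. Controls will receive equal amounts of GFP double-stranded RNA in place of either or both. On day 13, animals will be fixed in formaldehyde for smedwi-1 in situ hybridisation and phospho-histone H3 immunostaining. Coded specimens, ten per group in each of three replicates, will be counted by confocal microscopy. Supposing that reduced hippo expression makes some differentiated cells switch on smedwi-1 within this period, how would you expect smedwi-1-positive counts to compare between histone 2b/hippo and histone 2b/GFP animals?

Histone 2b/hippo animals should have more smedwi-1-positive cells than histone 2b/GFP animals, although probably far fewer than animals with intact stem cells.

Histone 2b knockdown eliminates most neoblasts within roughly a week, so by day 13 the histone 2b/GFP group should have very few positive cells. Differentiated cells that switch on smedwi-1 will add to this low background. They need not divide to be detected, so phospho-histone H3 counts may remain near zero in both groups.

Could the two double-stranded RNAs compete enough to alter the comparison? To create a false increase, hippo RNA would have to rescue neoblasts by weakening histone 2b silencing. However, that silencing has a six-day head start, and depletion should be well advanced before the first hippo injection. The comparison group also receives the same amount of GFP RNA on the same days, so it shares any competition for the silencing machinery. In the other direction, the earlier RNA would have to largely block three consecutive hippo doses to erase the effect. That is unlikely in planarians, where combined knockdowns are routine, and partial interference would only narrow the difference.

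Coded counts from thirty animals per group across three replicates suit this comparison. A consistent excess in the double knockdown would support a role for Hippo in maintaining the differentiated state.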